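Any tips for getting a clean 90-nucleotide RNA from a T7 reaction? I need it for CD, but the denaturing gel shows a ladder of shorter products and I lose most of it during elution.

The ladder is most likely abortive initiation and premature termination, so I'd tune the reaction, then gel purify with a gentler, longer elution. Very short products are normal for T7. A smear extending down from full length suggests RNase, which you can check by incubating purified RNA with your reaction components.

Use a clean, fully double-stranded template whose transcript starts with two guanosines. Try 20 µl reactions with 4 mM each NTP and 20, 25 or 30 mM magnesium chloride for three hours at 37 °C, adding pyrophosphatase. If the RNA is G-rich, keep potassium out, since quadruplex folding can stall the polymerase. Scale the best condition to 0.5 to 1 ml.

Run an 8% urea gel, locate the band by brief UV shadowing and crush it finely. Freeze and thaw, then rotate overnight at 4 °C in three volumes of 0.3 M sodium acetate with 1 mM EDTA. Elute again, pool, filter and ethanol precipitate with glycogen. If recovery stays poor, electroelute. Size exclusion is easier when the contaminants are all much shorter.

Finally, exchange into your CD buffer on a 10 kDa concentrator and anneal. Aim for an A260 near 0.8, roughly 10 µg in 300 µl for a 1 cm path.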